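Why might a whole night of digestion achieve less than an hour? Protein aggregated on silica beads gives fewer mass spectrometry identifications after overnight room-temperature trypsin than after a short, hot protocol with heat-stable enzyme. Possibly the cool aggregates stay impenetrable. In general, a long exposure is no proof of contact.

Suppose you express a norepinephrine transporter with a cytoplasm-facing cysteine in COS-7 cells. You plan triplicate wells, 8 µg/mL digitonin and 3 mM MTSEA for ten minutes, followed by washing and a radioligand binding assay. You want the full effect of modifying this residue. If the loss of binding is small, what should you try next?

Again an agent has to get inside something, and whatever it misses will shrink the response.

| Digestion | Cysteine modification |
|---|---|
| Trypsin | MTSEA |
| Aggregate's exterior | Plasma membrane |
| Protein possibly left undigested | Transporter possibly left unmodified |

Suspect, then, that the small loss is an underestimate, and that an important residue could be dismissed. Heat won't transfer as a remedy, because the transporter must stay folded.

Try more detergent. MTSEA is described as permeant, yet inadequate permeabilization can limit its effect even at millimolar levels. Test 1 µM to 5 mM across digitonin doses from zero to over 25 µg/mL, as the right dose for COS-7 cells must be measured. Compare each curve with cells given that detergent dose alone, making sure they retain specific binding. If access was limiting, inhibition should deepen and then level off. Work at the lowest dose on that plateau.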